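Blood cards are meant to preserve samples for later measurement. However, the metabolite NAD+ can climb in frozen water extracts of them, probably through surviving enzymes. Cards coated with the denaturant guanidinium prevent that climb.

Size separation is meant to supply one form of a protein for crystallisation. Some proteins slowly switch between single and paired forms afterwards, so stored fractions become mixtures again and may no longer crystallise.

Both samples drift unless stabilised or used promptly.

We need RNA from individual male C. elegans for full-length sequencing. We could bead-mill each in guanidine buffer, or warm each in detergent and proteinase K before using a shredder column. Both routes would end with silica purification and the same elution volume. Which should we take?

One route delays stabilisation, allowing the original form to give way to later ones.

- Warm lysis corresponds to storage.
- Nucleases probably correspond to the surviving blood enzymes.
- Intact RNA, like the isolated protein form, dwindles, so transcripts would look shorter than they were.

Choose milling. Digestion substantially degrades worm RNA despite shearing and purification, and yield gives no warning. Milling intact worms recovers a similar quantity, essentially undamaged. Use 350 µL of RLT with 1% beta-mercaptoethanol and a steel bead, starting immediately with two 2-minute runs at 20–30 Hz. The integrity evidence comes from pools, so pilot about 30 males per tube, aiming for an RNA Quality Number of 8 or more.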